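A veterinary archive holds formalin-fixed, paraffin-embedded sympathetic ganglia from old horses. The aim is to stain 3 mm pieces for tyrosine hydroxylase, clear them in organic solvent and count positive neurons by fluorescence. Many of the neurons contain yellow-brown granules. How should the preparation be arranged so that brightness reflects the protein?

A hasty count would mistake glowing pigment for positive neurons. Brightness equals label plus autofluorescence, so we must shrink only the second term. In thick archival human tissue prepared for solvent clearing, copper sulfate after immunolabeling suppresses the label too. Given beforehand, it largely removes autofluorescence and preserves the signal. Assume the same risk in horses. The sequence follows: bleach, apply copper, wash thoroughly, then label. Labs report differing results, so compare copper before, after and omitted on spare ganglia. Expect pretreatment to give the best contrast, and adopt it if so.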